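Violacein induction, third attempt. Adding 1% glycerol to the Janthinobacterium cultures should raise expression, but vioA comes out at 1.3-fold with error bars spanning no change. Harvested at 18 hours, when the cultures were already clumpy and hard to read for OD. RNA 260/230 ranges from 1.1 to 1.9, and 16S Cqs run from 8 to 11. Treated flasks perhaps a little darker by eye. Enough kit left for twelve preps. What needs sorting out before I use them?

Sort out sampling and RNA quality first, because a three-cycle 16S spread could easily hide modest induction.

Before using any kit, follow pigment with and without glycerol at 12, 18, 24 and 36 hours. Extract pellets in ethanol, read at 575 nm and normalize to protein from a parallel pellet. Baffled flasks should reduce clumping. If pigment never differs, revisit the induction conditions.

Otherwise, harvest just as the curves separate, into RNA stabilizer, and bead-beat thoroughly. Add an extra wash and dry spin, aiming for 260/230 above 1.8. Reverse transcribe equal amounts of DNase-treated RNA, dilute cDNA 1:1,000 for 16S, and add rpoD as a second reference. You can rehearse this on reprecipitated old RNA.

Spend two preps checking the extraction and eight on four cultures per condition, leaving two spare. If vioA stays flat, run vioB through vioE on the same cDNA before calling the operon unresponsive, since co-transcribed genes can respond differently.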